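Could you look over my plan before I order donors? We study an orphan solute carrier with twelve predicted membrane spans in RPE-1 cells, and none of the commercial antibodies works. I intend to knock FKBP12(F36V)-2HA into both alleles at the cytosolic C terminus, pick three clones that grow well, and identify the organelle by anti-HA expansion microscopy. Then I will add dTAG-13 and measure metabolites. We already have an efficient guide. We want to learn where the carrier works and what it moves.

Order a second donor that encodes 2HA alone, and use that line to name the organelle. Your degron adds about 12 kDa, and such a fusion may leave most of a multipass protein in the endoplasmic reticulum (ER) or Golgi. The cells can thrive on the little that gets through, so all three clones could give you sharp images of the wrong compartment.

1. Make both lines together, with identical parental cells, guide, homology arms, linker and untranslated region.
2. Co-stain the 2HA line with organelle markers at several cell-cycle stages, since the carrier may visit a compartment only briefly.
3. Image untreated degron clones in the same session, including ER and Golgi markers. In each cell, subtract background and divide the HA signal inside each marker mask by total HA signal. Look for differences between lines that exceed those among clones, and take long exposures to reveal any faint delivered pool.
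4. Run both lines on one blot. After allowing for tag mass, a changed balance of full-length and shorter bands suggests altered processing.
5. If the locations differ, favor 2HA for now. Check it with another tag position or mass spectrometry of fractionated unedited cells, especially if it also marks the ER or Golgi.
6. Use even a misplaced fusion for depletion, provided that untreated cells behave normally, degradation is efficient and a degron-free copy rescues the effect. Confirm the phenotype by CRISPR interference. If these checks fail, move the degron or switch systems.
7. Add untreated degron cells and dTAG-treated parental cells to the metabolite run, because either the tag or the compound could shift the baseline.

The evidence for this problem is narrow. Tag size is not its proven cause, and its frequency in human cells is unknown. Step 3 will show whether your two fusions differ.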